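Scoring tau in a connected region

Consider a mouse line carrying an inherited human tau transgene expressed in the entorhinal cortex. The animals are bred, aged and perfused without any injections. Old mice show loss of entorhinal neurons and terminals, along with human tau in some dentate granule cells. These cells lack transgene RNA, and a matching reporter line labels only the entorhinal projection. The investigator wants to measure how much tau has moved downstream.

When a projection dies after receiving an AAV, its terminals may release vector that transduces target cells, and a harmless reporter cannot reveal this. These mice inherited their transgene, however, so there are no particles to escape.

The ordinary analysis therefore applies. Count human tau-positive granule cells in matched sections, blind to age, and divide by the total granule cells examined. Compare ages using one value per mouse, and report entorhinal survival alongside. Since the RNA check argues against leaky expression, the counts can reasonably be read as protein transfer.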